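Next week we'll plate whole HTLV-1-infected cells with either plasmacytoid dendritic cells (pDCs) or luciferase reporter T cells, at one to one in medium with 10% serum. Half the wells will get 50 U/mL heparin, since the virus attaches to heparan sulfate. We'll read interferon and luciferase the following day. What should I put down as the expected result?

Your prediction depends on a receptor mimic reaching virus that is still embedded in its producer's surface matrix. In that arrangement the mimic probably has poor access, and if it is long and binds repeatedly, it can instead act as a tether between surfaces.

Heparin could thus tether the viral biofilm to your pDCs. If you predict two falling signals, you may discard a sound experiment as a reagent failure.

Write down "interferon up, transmission not detectably changed". That split can't be deduced from tethering. It is simply how heparin at this dose behaves with intact infected cells, on evidence too slight to promise a fold change. Expect more pDC contacts too, and count them by imaging flow cytometry at 4–5 hours. Read interferon at 20–24 hours within donors, titrate heparin to find the effect's size, and analyse luciferase as an independent outcome.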